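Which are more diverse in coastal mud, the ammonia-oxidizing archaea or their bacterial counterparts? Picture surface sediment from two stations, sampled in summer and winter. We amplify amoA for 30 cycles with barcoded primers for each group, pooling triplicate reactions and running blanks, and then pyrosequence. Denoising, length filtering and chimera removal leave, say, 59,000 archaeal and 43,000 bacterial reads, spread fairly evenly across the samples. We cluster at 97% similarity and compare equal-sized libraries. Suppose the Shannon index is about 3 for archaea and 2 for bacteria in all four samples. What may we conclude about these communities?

Let's follow an amoA molecule out of the mud. Its cell may run short of oxygen and stop transcribing soon after sampling, but the gene changes little during ordinary handling. It is extracted whether its owner was active, dormant or recently dead, so we are measuring the types present.

Next it has to meet a matching primer and compete through 30 cycles. Mismatches can skew its share, and the usual bacterial primers cover betaproteobacterial oxidizers while missing gammaproteobacterial and comammox types. How much distortion would we need? Shannon values of 3 and 2, using natural logarithms, correspond to about 20 and 7 equally common types. Bias would have to create a nearly threefold gap at both stations in both seasons. Primer coverage limits which bacteria we can speak for, but nothing here suggests that much distortion within the targeted groups. Copying errors are largely dealt with by denoising, chimera removal and clustering, and multiple amoA copies in bacteria would, if anything, raise their apparent diversity.

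Finally, our molecule has to be picked for sequencing. Could we be missing too many? We have roughly 15,000 archaeal and 11,000 bacterial reads per sample, so even a type at 0.1% should appear about ten times or more. Rarer types can escape, which matters for total richness, but they contribute little to Shannon diversity. With equal-sized libraries, shallow sequencing won't plausibly explain a whole unit.

We can conclude that, among the amoA types these primers recover and at 97% similarity, the archaeal community is more diverse than the bacterial one at both stations in both seasons, by nearly threefold in effective number of types. That does not tell us which group is more abundant or oxidizes more ammonia, or whether the same ranking holds in all coastal mud.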